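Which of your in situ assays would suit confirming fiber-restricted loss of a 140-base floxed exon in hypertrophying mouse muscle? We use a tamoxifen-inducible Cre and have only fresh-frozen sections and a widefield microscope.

I don't supply assays myself, but the best fit is BaseScope from ACD (Bio-Techne). It detects targets of roughly 50 to 300 bases, works on fresh-frozen sections, and gives Fast Red dots visible by brightfield or widefield fluorescence. Standard RNAscope needs about 300 bases or more, and 140 leaves too few probes for dependable conventional smFISH.

Request a custom probe lying entirely within the floxed exon. If the budget allows, add one spanning the new exon junction created by deletion. That gives positive evidence of recombination, although nonsense-mediated decay may weaken it, since losing 140 coding bases shifts the frame.

For the first run, I'd do the following:

- Cut 10 µm sections onto Superfrost Plus slides, with knockout and tamoxifen-treated Cre-negative muscle side by side, both hypertrophying.
- Follow the fresh-frozen protocol for fixation and protease, and optimize with Ppib and dapB controls before using your custom probe.
- Outline fibers with dystrophin, on an adjacent section if protease destroys the staining. Laminin would include satellite cells within the fiber boundary.
- Image at 40x and count dots per fiber area, blinded, in at least 100 fibers from each of three or more mice per group.
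- Score interstitial cells separately. If they express the gene, their retained signal supports fiber-restricted loss, though it doesn't show that myogenic progenitors were spared.

If your driver is HSA (ACTA1), finish tamoxifen about two weeks before the growth stimulus. The promoter turns on as satellite cell progeny differentiate, so later doses may delete the exon in them too. Evidence for this is mixed, so check myogenin-positive cells outside the dystrophin border around days three to seven, ideally with the junction probe.

Expect some residual fiber signal, because satellite cells that fuse after tamoxifen has cleared bring in intact alleles. Measure it rather than suppressing it with maintenance doses. Including a knockout muscle without the growth stimulus separates this from poor initial recombination. An exon probe can also detect nuclear pre-mRNA, so note whether the remaining dots cluster around a few nuclei.

If the transcript is too scarce to count in control fibers, fall back on exon-specific RT-qPCR and genomic PCR for the deleted allele from spare sections. These confirm deletion, but you would need a validated antibody to show which cells lost it.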